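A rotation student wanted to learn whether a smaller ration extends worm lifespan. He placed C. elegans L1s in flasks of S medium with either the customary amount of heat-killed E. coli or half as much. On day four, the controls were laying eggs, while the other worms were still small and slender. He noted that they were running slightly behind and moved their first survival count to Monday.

Waiting may not help, because these could be arrested dauers. Unlike live bacteria, which tolerate dilution by a few dozenfold, heat-killed food can become inadequate for growth when merely halved. That limit is only loosely known, so he should test a sample in 1 percent SDS, which dauers survive. He should then restart with all larvae on the customary amount, washing and splitting them between rations once they are young adults. Restriction from L1 is justified only after a pilot with his batch shows almost all larvae maturing on less.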